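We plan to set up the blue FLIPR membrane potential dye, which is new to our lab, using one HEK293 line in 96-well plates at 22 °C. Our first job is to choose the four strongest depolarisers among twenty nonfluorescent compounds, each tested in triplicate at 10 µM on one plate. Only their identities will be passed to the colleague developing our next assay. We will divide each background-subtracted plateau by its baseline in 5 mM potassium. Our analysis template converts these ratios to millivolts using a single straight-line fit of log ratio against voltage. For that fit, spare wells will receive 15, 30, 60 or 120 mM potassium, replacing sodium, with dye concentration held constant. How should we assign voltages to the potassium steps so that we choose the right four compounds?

The usual assignment uses the Nernst equation, which treats the membrane as selective for potassium. HEK293 cells have other conductances and generally rest well positive of the potassium equilibrium potential, so the calculated voltages could be substantially wrong, especially at low potassium.

Could that error change the four names? Every compound passes through the same line, log ratio = a + bV, giving V = (log ratio − a)/b. Whenever b is positive, a larger ratio gives a more positive voltage. Incorrect calibration voltages change the slope and intercept but preserve the order. Curvature in the true calibration does not alter this, since the template still applies one straight line. Measuring the voltages by patch clamp would therefore select the same compounds.

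A wrong selection would have to arise in the ratios themselves. Dividing by baseline largely corrects for cell number and loading, while one cell line, plate and temperature provide a common response scale. Constant dye concentration and sodium replacement keep dilution and osmotic changes from confounding the steps, which should give the required positive slope.

Compound fluorescence is excluded, but a nonfluorescent compound could still quench the dye or alter its partitioning into membranes. This is only a possible risk, and no voltage assignment would correct it. It is best addressed by having the colleague confirm the four with a readout independent of this dye.

Use nominal Nernst values, V = (RT/F) ln([K]out/[K]in), at 22 °C with an assumed internal potassium of 140 mM, and choose the four highest means, equivalent to the four largest mean log ratios. Given a positive slope, it is mathematically certain that the assignment will not affect the selection, although replicate scatter may leave fourth and fifth place close. No better voltage calibration is needed.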